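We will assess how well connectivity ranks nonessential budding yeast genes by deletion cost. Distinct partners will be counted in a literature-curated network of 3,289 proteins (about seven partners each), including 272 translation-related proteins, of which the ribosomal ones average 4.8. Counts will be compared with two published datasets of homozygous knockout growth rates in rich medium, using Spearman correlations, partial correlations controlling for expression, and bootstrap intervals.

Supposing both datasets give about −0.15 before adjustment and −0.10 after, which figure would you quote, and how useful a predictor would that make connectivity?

Your two figures answer different questions. The unadjusted one measures how well partner count alone ranks knockout growth, while the partial one measures the association left once expression is accounted for. Before choosing, I would consider whether curation could have produced the trend.

Translation proteins are abundant, well studied and often costly to delete, so if they also had inflated partner counts, they could generate a negative correlation by themselves. But they make up only about 8% of your network, and the ribosomal ones average 4.8 partners against about seven overall. Means are an imperfect guide to ranks, but these hardly look like the slow-growing hubs that explanation needs, and they may even weaken the trend. The remaining translation proteins would have to be both highly connected and costly, and many translation factors are essential and so drop out of your comparison. With the correlation also surviving adjustment for expression, I doubt this group explains it.

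More generally, genes with strong phenotypes attract more experiments and thus more recorded partners. That could contribute to so small a correlation, and agreement between growth datasets would not exclude it, since both use the same network. It limits a causal interpretation, but it does not change how well these recorded counts rank these genes.

I would quote −0.15, with its bootstrap interval, as the answer to your ranking question, and give −0.10 alongside as the expression-adjusted value. With a couple of thousand genes, the 95% intervals should be roughly ±0.04, so the association is credible, but connectivity is a poor predictor. It accounts for about 2% of the variance in ranks, and about 1% of what remains after adjustment. Given two genes with different counts, picking the better-connected one as the costlier deletion would be right only about 55% of the time.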